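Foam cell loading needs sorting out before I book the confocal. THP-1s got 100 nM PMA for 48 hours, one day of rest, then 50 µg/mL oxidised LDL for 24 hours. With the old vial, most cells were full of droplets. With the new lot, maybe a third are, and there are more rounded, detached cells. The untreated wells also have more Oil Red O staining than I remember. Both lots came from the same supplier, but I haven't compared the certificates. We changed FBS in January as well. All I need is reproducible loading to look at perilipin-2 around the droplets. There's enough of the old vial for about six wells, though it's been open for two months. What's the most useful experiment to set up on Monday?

Compare the two oxLDL lots side by side, crossed with old and new FBS if any old serum remains. My bet is that the new lot is more heavily oxidised and toxic, while the FBS explains the higher background.

1. Differentiate one batch of cells as usual, on coverslips. Starting Monday means loading Thursday and fixing Friday.
2. Test the old vial at 50 µg/mL in triplicate in each FBS, using your six wells. Without old FBS, compare current FBS with 0.2% fatty-acid-free BSA during loading.
3. In both media, include untreated wells and the new lot at 10, 25 and 50 µg/mL.
4. Count attached cells and the percentage with droplets. Fix in 4% paraformaldehyde and try BODIPY 493/503 with your perilipin-2 antibody, using saponin because alcohols and Triton can disrupt droplet staining.

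Detachment with only the new lot implicates the oxLDL, so use the best tolerated dose, extending to 48 hours if needed. If background follows the FBS, load in BSA. The old vial may have oxidised further, so its failure would be inconclusive. Compare the certificates' TBARS values beforehand.

I'd also include acetylated LDL at 50 µg/mL, which usually loads more consistently, and switch if oxLDL itself isn't essential. Overnight BSA-bound oleate at 200 µM makes a dependable perilipin-2 positive control, though its droplets are mainly triglyceride.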